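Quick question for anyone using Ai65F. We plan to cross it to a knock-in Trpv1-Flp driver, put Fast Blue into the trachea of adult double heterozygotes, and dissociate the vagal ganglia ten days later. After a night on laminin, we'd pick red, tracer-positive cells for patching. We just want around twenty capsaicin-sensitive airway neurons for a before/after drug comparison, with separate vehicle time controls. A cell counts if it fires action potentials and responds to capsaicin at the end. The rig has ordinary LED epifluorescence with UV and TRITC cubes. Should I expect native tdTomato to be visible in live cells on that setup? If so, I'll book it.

Ai65F expresses tdTomato from a strong CAG promoter once Flp removes the stop cassette, and it needs no Cre. Brightness therefore does not depend on how strongly a neuron expresses Trpv1. Adult neurons will have had weeks to accumulate the protein, one reporter copy is normally ample, and a night in culture will not deplete it. A TRITC cube suits tdTomato, while the UV cube suits Fast Blue.

If you find plenty of red, tracer-positive cells, some could be red because they expressed Trpv1 only during development. That would matter for a census of adult Trpv1 neurons, but your capsaicin criterion excludes them. Unhealthy cells can autofluoresce in both channels, but they are unlikely to both fire and respond to capsaicin. The two labels are spectrally well separated, so one should not pass for the other. An apparent drug effect could come from rundown during recording, which the vehicle time controls cover, and giving capsaicin last keeps its desensitization out of the comparison.

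If you find few double-labeled cells, incomplete recombination or the naturally small tracheal population would be likelier explanations than inadequate optics. Incomplete recombination reduces the number of red cells without dimming those that have recombined. Since you need about twenty responders and are not estimating their prevalence, missed cells would mostly cost additional searching or another preparation. Ten days is a reasonable transport time for Fast Blue, which persists through overnight culture. You will also see the fluorescence as soon as the first dish is on the stage, so a separate imaging trial would add little.

Yes, you should expect native tdTomato to be readily visible in live cells on that rig. Go ahead and book it.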